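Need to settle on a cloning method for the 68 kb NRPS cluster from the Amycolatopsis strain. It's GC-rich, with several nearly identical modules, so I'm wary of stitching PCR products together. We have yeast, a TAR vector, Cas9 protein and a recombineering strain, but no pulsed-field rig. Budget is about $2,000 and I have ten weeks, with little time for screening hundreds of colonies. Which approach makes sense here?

Use TAR on Cas9-cut genomic DNA. It takes the cluster in one piece without PCR, uses what you already own and needs no pulsed-field gel. Cutting beside the homology arms raises the hit rate enough that you should be screening dozens of colonies.

Choose unique flanking sequence well clear of the repeated modules, order two guides per end and test them on PCR products. If your vector has URA3 counterselection, put 1 kb arms on either side of the whole promoter and URA3 cassette, linearize between promoter and gene, and select on 5-FOA to kill reclosed vector. The usual 50 bp hooks inside the cassette save a few PCRs but may capture GC-rich DNA less reliably. If it has no cassette, add one between the arms or expect mostly empties. Place each genomic cut immediately outside its arm.

Prepare DNA by lysozyme, proteinase K and gentle extraction, using wide-bore tips. An ordinary gel will reveal bad shearing, although it cannot confirm 68 kb. Digest about 10 µg, remove Cas9 with proteinase K and extraction, and transform spheroplasts with 2 to 3 µg plus 0.5 µg of linear vector. Run three transformations and a circular plasmid control. Screen about 48 colonies in pools for a unique internal marker, then check both junctions.

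Your main risk is deletion between modules, which junction PCR will miss. Move three or four independent positives into DH10B at 30°C, using a single-copy backbone if available. Check them by restriction digest and long-read sequencing, looking for reads that span the repeats. Keep the plasmid out of the recombineering strain, where induced recombinases could collapse the modules.

Allow three weeks for preparation, three for two capture attempts and two for verification, leaving two spare. Guides, primers, reagents and sequencing should come to roughly $1,000 to $1,500.

If nothing appears by week six, capture two halves split in unique sequence and join them afterward. ExoCET is a good alternative if yeast transformation is the obstacle, but it needs full-length RecET, and lambda Red alone is poor at direct capture. If the repeats keep rearranging, an outsourced BAC library is the safest route, though probably beyond this budget and deadline.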